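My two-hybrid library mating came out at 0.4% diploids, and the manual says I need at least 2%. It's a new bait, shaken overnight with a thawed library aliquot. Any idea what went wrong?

My first suspect with a new bait is too few healthy bait cells, often because the fusion is mildly toxic. These are the causes I'd check, in order:

1. The bait culture was weak or too thin. Compare it with empty vector on SD/-Trp, where smaller colonies suggest toxicity. Grow 50 ml from a fresh colony to an OD600 of about 0.8, then resuspend in 4 to 5 ml at over 1 × 10^8 cells/ml. For a toxic bait, harvest cells from plates, or use a truncation or lower expression vector.

2. The shaking was too fast, which pulls mating pairs apart. Use about 50 ml of 2× YPDA in a 2 litre flask at 30°C and just 30 to 50 rpm.

3. The mating was too short. Allow 20 to 24 hours, and look for three-lobed zygotes before harvesting. If there are none at 20 hours, give it another four.

4. The library had lost viability. Thaw a never-refrozen aliquot in room temperature water, use it promptly, and titre it on SD/-Leu, expecting over 2 × 10^7 cfu/ml.

Your titre plates are the quickest guide. Assuming the usual TRP1 bait and LEU2 prey, -Trp counts should comfortably exceed -Leu counts. Low -Trp implicates the bait, and low -Leu the library. Also check that you divided the -Leu/-Trp cfu/ml by that of the scarcer partner, since using the abundant one understates efficiency.

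Before spending another aliquot, mate the bait and empty bait vector in parallel with a control prey strain. If only the bait does badly, it's the construct or that clone, so retransform and confirm the host's mating type. If both do badly, try mating on YPDA agar, or fall back on transforming library DNA into the bait strain.

Keep any screening plates you already have. Positives are still worth pursuing, and if diploid cfu/ml times your resuspension volume exceeds about a million, you may already have a usable screen.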